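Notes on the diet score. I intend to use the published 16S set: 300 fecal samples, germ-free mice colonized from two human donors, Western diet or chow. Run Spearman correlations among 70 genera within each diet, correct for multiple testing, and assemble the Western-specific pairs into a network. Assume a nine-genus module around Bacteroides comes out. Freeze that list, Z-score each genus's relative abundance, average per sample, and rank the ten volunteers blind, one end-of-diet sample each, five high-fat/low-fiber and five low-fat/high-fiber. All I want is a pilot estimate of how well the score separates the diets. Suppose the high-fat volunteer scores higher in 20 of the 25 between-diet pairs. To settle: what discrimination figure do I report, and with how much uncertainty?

Report an area under the ROC curve of 0.80, with a rough 95% confidence interval of 0.4 to 0.96. This is an encouraging pilot estimate that remains compatible with chance.

The AUC is the probability that a randomly chosen high-fat volunteer outscores a randomly chosen low-fat volunteer, so it is 20/25. Those 25 comparisons reuse ten people and cannot be treated as independent trials. The Hanley-McNeil approximation for five per group gives a standard error of about 0.15, and working on the logit scale gives the interval above. With so few people the interval itself is approximate, and I can refine it from the actual ranks. The exact Mann-Whitney test, with U = 5 and no ties, gives a two-sided p of about 0.15.

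Does it matter that the 300 mouse samples trace back to only two donors? That could make the correlations look more secure than they are and yield a module that transfers poorly. It would only inflate this AUC, though, if the volunteers' diet labels had helped choose the genera or tune the score. The list is frozen beforehand, Z-scoring needs no labels, and the ranking is blind, so any poor transfer is already reflected in the human result.

The write-up will read: "The prespecified nine-genus score separated the diets with an AUC of 0.80 (approximate 95% CI 0.4 to 0.96; five volunteers per diet)."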